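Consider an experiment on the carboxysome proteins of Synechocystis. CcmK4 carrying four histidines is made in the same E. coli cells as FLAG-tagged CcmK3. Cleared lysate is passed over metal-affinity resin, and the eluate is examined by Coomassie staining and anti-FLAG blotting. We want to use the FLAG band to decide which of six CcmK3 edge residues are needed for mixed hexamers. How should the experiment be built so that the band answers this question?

The usual approach tags both C-termini and reads the band as a measure of compatibility. Its flaw is that the tags help determine the band.

To be detected, CcmK3 must join CcmK4, and that complex must stay soluble and bind the resin. As simple bookkeeping, within the linear range of the blot:

S ≈ k × B × r

Here S is the FLAG signal, B is the recovered bait, r is the amount of tagged partner per bait, and k is detection efficiency. We want changes in r caused by mutation.

First, B depends on the construct. C-terminally tagged CcmK4 forms multiple bands, suggesting proteolysis, and less is recovered when CcmK3 is present. If B is zero, S says nothing about r.

Second, same-end tagging can turn a strong signal into a weak one. Neither the mechanism nor the size of this loss is established, since the evidence is qualitative.

Third, a mutant can only be distinguished in the interval between the wild-type signal and background. We must therefore widen that interval before mutating anything. For this pair, that means **N-terminal His on CcmK4 and C-terminal FLAG on CcmK3**.

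Since these effects cannot be predicted for a new pair, the general procedure follows:

1. Express each subunit singly with either end tagged, checking for fragments and insolubility. Carry insoluble ones forward, as partners can rescue them.
2. Co-express the four positional combinations, each gene with its own T7 promoter and terminator, at 37°C with 0.2 mM IPTG for three to four hours.
3. Co-express His and FLAG versions of the bait, which gives S for efficient mixing.
4. Select for high, intact B and the largest S, and then introduce mutations, checking B each time.

Mixed hexamers mostly hold one CcmK3 per five CcmK4, and pure CcmK4 hexamers also bind. Thus r is small, and wild-type S should be clear but below the control. Showing that both proteins occupy one hexamer requires isolating and dissociating it by native mass spectrometry.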